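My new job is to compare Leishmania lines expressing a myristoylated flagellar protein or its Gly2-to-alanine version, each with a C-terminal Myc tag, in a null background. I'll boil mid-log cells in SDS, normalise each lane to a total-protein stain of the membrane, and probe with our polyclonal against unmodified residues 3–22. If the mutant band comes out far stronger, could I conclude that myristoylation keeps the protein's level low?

Uneven loading or transfer is the obvious objection, but normalising to the stained membrane covers that.

What bothers me more is that the thing I'm varying lies next to the thing I'm detecting. When recognition hangs on one short stretch, variants can go unseen however plentiful they are. Influenza typing primers validated mainly on bird viruses can fail on pig swabs full of virus, probably because the swine lineages match them poorly.

My mutant resembles the immunogen, so it's the bird virus in this comparison. The wild type, with its fatty acid, may be the one that gets missed. Equal amounts would then give exactly the pattern I'm imagining, and I'd go hunting for a degradation pathway that doesn't exist.

So I couldn't conclude it. Serum against a bare N-terminal peptide can scarcely detect the myristoylated form, despite boiling, and despite the peptide omitting Gly2. This rests on a single serum and the mechanism is untested, so I need to find out about ours. I'll verify with tritiated myristate that only the wild type is labelled, then probe twofold dilutions of both lysates with the serum and with anti-Myc. Strong Myc with weak serum signal in the wild type would indicate masking. I'll claim a difference in abundance only if Myc shows it too.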